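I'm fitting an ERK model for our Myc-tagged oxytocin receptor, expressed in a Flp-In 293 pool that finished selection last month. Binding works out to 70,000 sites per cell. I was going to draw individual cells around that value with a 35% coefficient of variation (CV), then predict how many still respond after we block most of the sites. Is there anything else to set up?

Keep that run, but add broad mixtures, because Flp-In selection does not make a pool behave like a clone. With some receptors, cells lacking detectable expression grow beside very high expressers, which would better withstand your blockade.

Make 0%, 25% and 50% of cells negative, giving the others means of 70,000, 93,000 and 140,000 respectively. For each, try lognormal CVs from 35% to 150%, purely as sensitivity checks. If your prediction shifts, run anti-Myc cytometry against parental cells and sample the background-corrected intensities, rescaled to average 70,000.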